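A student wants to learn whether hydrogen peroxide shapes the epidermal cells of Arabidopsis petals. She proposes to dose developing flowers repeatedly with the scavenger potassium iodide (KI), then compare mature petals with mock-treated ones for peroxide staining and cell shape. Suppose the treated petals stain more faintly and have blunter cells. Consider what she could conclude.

**1. What is the usual reading, and where does it fail?**

The usual reading is that peroxide fell, so its loss blunted the cells. This overlooks a second change: repeated KI elevates the superoxide signal in mature Arabidopsis petals. She therefore cannot ascribe the shape to H2O2 loss alone.

**2. Why must she measure the direction herself?**

The petal increase is supported only by visual comparison of images from one dye. Laboratories also get differing results, since KI reduces superoxide staining in roots of ROS-overproducing mutants and in roots exposed to pathogens.

**3. What should she do and report?**

She should take separate petals from several mock and treated plants and stain for 30 minutes in 50 mM PBS, pH 7.4. One set gets 40 µM dihydroethidium for superoxide. The other gets 10 µM CM-H2DCFDA for H2O2, followed by three washes. She then compares matching epidermal areas at fixed settings. In stage 14 Col-0 petals given five daily 1 mM doses from stage 7, she should expect stronger superoxide staining, corroborate it with nitroblue tetrazolium, and describe the blunting as accompanying both changes.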